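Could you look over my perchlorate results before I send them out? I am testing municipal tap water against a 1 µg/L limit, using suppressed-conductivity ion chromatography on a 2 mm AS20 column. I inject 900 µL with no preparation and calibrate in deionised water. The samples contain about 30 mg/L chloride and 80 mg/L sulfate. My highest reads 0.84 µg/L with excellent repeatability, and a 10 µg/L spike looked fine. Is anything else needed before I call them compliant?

Your spike is ten times the limit, so it says little about recovery where the decision lies. Even ordinary chloride and sulfate levels create a tail that distorts perchlorate. The proportional loss grows as concentration falls and injection volume rises, and can reach 30–50% near 1 µg/L without harming repeatability. Not every laboratory sees this, so test it on your instrument.

First, spike a similar perchlorate-free water at 1 and 5 µg/L, and run both at 500, 700 and 900 µL. Divide each response by that of an equal deionised-water standard to get recovery.

Next, divide your readings by the recovery at 1 µg/L and 900 µL. If that recovery is below 84%, your highest sample is a probable exceedance awaiting confirmation.

Then rerun at a volume that gives 85–115% recovery and enough sensitivity. If none does, use barium/silver/hydrogen-form cartridges, carry blanks and low spikes through them, and validate your reporting limit. Confirm close calls by mass spectrometry or matrix-matched calibration before declaring compliance.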